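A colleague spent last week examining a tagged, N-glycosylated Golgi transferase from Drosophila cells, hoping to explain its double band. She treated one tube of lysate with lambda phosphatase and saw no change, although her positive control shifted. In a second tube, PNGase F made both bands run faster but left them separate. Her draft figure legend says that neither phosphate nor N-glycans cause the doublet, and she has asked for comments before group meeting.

Eliminating modifications one enzyme at a time is customary, but it assumes that each can be detected while the other is present. That assumption can fail for an N-glycoprotein, whose bands may come together only after both sugars and phosphate are removed. Her control establishes that the phosphatase worked on the control. It cannot show that phosphate on the transferase was reachable, or that removing it would visibly move the glycosylated protein.

The missing lane is PNGase F followed by phosphatase. I would ask her to make fresh lysate with protease inhibitors, leaving out phosphatase inhibitors, then denature it and add nonionic detergent so that the SDS does not disable the enzymes. She should split it among a mock, the two individual treatments and the combination. Deglycosylation comes first, followed by lambda phosphatase with manganese, and every tube gets the same buffers and incubation times.

She should run all four on one gel with good resolution at the deglycosylated size, and look chiefly at whether the gap left by PNGase F closes in the combination lane. If so, phosphorylation is the likely explanation. If it stays open despite complete digestion, she has better grounds to pursue cleavage, O-linked sugars or alternative initiation, while allowing for resistant phosphate. Any additional pair needs its own verdict.

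Before trusting a single band, she should check that it is about as intense as the original two together, because destruction of one form also leaves one band. Phosphatase inhibitors should prevent a real collapse. Site mutants or mass spectrometry could then support the assignment.

There is too little evidence to predict whether her protein will behave this way. Meanwhile, her legend should read: "Phosphatase did not alter migration of the glycosylated transferase, and the contribution of phosphorylation remains undetermined."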